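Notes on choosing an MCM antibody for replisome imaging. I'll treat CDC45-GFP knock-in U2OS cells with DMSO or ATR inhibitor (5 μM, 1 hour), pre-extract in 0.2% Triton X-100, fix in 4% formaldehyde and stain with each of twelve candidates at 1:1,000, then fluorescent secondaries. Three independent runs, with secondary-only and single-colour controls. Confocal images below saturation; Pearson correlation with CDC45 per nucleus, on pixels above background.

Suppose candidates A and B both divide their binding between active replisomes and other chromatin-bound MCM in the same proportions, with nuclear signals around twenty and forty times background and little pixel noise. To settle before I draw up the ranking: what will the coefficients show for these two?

The signal starts with chromatin-bound MCM. Extraction removes the soluble pool, and fixation may hide some epitopes at replisomes. These steps could distinguish real antibodies, but A and B are stipulated to divide their binding in the same proportions. After secondary staining, B therefore gives essentially the same spatial pattern as A at about twice the intensity.

The first concern is that this extra brightness might earn B a higher score. Pearson correlation subtracts each channel's mean and divides by its standard deviation, so doubling the signal doubles both the covariance and the normalizing term. A uniform background also drops out. Brightness could matter through clipping, but the images are below saturation, or through noise, which weakens the dimmer stain's correlation. Here noise is small. As a rough illustration, noise contributing 4% of A's pixel variance and 2% of B's would separate their coefficients by only about 1% of their value.

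The next place signal could be lost is the background threshold. If many of A's pixels fell below it while B's survived, the coefficients would describe different parts of the nucleus. At twenty and forty times background, nearly all stained chromatin passes for both, leaving only small differences at nuclear edges and in dim nucleoli. Bleed-through into the GFP channel could also favour B, but it should be slight with well-separated dyes, and the single-colour controls would reveal it.

A and B should thus give essentially equal coefficients within each treatment, apart from ordinary variation between nuclei. ATR inhibition may shift both by changing the number and distribution of replisomes, and both may be modest because much MCM lies elsewhere. They should be ranked as tied for colocalization, with B's brightness counting only as a practical convenience.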